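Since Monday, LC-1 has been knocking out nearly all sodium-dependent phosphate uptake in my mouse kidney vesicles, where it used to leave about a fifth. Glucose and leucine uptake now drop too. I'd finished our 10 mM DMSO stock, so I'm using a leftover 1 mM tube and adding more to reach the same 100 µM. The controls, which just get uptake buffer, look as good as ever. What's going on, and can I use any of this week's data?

It's almost certainly the DMSO. Reaching 100 µM from a 1 mM stock puts 10% DMSO in the assay, where you previously had 1%. That much can make vesicles leaky, dissipate the sodium gradient and add a large osmotic load, which explains why glucose and leucine uptake fall too. Your controls look fine because they get no DMSO.

To confirm it and get going again:

1. On one prep, compare buffer alone, 1% DMSO, 10% DMSO and 100 µM LC-1 from the leftover tube, measuring phosphate and glucose uptake. If 10% DMSO alone reproduces the glucose drop and cuts phosphate uptake, you have your answer.

2. Make a fresh 10 mM stock and test it against 1% DMSO. You should again see about a fifth of phosphate uptake remaining, with glucose spared. From now on, give every tube the same DMSO concentration and preincubation, including the sodium-free blanks.

3. If 10% DMSO proves harmless, suspect the leftover tube, which may be degraded, contaminated or mislabelled, and discard it.

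If you have to wait for more compound, the 1 mM stock only gives you 10 µM at 1% DMSO. That is useful for the lower end of a dose-response curve, but won't substitute for your usual condition unless you know it gives the same inhibition.

This week's buffer-only measurements are usable as baseline uptake, and they show that the preps are healthy. Everything treated from the 1 mM tube needs repeating. I wouldn't try to rescue those values by subtracting a DMSO control afterwards, because the solvent and inhibitor effects needn't be additive and there is almost no signal left. Any untreated frozen aliquots of the same preps should serve for the repeats.

Your earlier results are probably sound, but if those controls also lacked DMSO, the comparison of buffer with 1% DMSO will tell you whether you've been slightly overestimating inhibition.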